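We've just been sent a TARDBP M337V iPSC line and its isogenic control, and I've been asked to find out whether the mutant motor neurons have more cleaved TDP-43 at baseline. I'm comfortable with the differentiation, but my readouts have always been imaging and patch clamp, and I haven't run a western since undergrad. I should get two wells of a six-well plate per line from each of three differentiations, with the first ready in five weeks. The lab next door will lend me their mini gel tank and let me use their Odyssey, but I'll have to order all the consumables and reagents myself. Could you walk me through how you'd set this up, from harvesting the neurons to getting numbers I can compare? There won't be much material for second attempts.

I'd blot whole-cell SDS lysates, which retain insoluble fragments, and compare the ratio of 35 kDa fragment to full-length TDP-43. Spend the five weeks practising on spare iPSCs, including some given 1 µM staurosporine for four hours as a positive control. Use a dilution series to find the linear range.

For TDP-43, start with mouse monoclonal Abcam ab57105, since the popular Proteintech 10782-2-AP can miss the basal fragment. Results vary between labs and may differ in motor neurons or SDS lysates, so compare it with a C-terminal rabbit antibody (Proteintech 12892-1-AP) while practising, ideally on spare neurons. Choose whichever gives a measurable fragment in untreated cells, as the staurosporine band doesn't prove basal sensitivity.

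Order 12% precast Tris-glycine gels that fit the tank, running and transfer buffers, methanol, filter paper, low-fluorescence PVDF, prestained ladder, SDS, protease inhibitors, a BCA kit, Laemmli buffer, DTT, TBS, Tween-20, Revert total protein stain and Intercept blocker. You'll also need rabbit anti-cleaved caspase-3 and IRDye 800CW anti-mouse and anti-rabbit secondaries. Check that you can borrow a transfer module, power supply and sonicator.

Harvest both lines together at the same age, photographing them first to record health and purity. Rinse gently with PBS, as neurons lift easily, and scrape each well into 80 to 100 µL of 2% SDS, 50 mM Tris pH 7.5 and inhibitors. Heat at 95°C for five minutes, sonicate, measure by BCA and freeze aliquots at −80°C.

Heat about 20 µg in Laemmli with 50 mM DTT and run at 120 V. All twelve samples, ladder and control fit one 15-well gel, provided your volumes fit. Wet the PVDF in methanol and transfer cold at 100 V for an hour, with the membrane towards the positive electrode. Image total protein, block for an hour, and add primary at 1:1,000 overnight at 4°C. Follow with the matching secondary at 1:15,000 for an hour in the dark, washing four times in TBST after each antibody.

Scan without saturation, turning up the display brightness to find the faint fragment. Subtract local background and average the duplicate wells, giving three pairs for a paired t-test on log ratios. Only large differences will be detectable. Blot cleaved caspase-3 separately, since extra fragment may reflect extra death. If only the positive control shows fragment with either antibody, report basal cleavage as below detection rather than equal.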